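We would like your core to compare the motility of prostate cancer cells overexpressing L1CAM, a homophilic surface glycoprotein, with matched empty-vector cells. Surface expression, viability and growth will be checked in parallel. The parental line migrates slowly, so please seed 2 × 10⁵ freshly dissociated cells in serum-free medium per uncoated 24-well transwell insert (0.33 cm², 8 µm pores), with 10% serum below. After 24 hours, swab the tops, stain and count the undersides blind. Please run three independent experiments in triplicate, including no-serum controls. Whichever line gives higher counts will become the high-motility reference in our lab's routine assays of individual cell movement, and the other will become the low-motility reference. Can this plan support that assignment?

The assay counts cells that reach a pore, squeeze through it and remain attached underneath at 24 hours. The proposed assignment requires differences in that count to reflect how well individual cells move.

Several competing explanations are already covered. The parallel checks should reveal failed expression or unequal survival and growth, the no-serum wells show how much passage depends on serum, and blinding and independent repeats address counting bias and chance. Uncoated membranes also remove any need to digest a matrix.

The seeding density is harder to dismiss. Placing 2 × 10⁵ cells on 0.33 cm² gives about 6 × 10⁵ cells per cm². Assuming a diameter of 15 to 20 µm, the rounded cells would cover roughly 0.35 to 0.63 cm², or one to two complete layers before any spreading. A heavy inoculum is understandable for a slow line, but nearly every cell will touch its neighbors.

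That matters because L1CAM binds L1CAM on adjacent cells. The overexpressing line may form cohesive clusters or sheets that hold cells back from the 8 µm pores, and those cells would be swabbed away. It could then give the lower count even if its isolated cells move as fast as the controls or faster. Conversely, L1CAM signaling between touching cells could raise passage in a way that disappears when they are alone. Fresh dissociation does not prevent contacts from re-forming over 24 hours, and the no-serum wells are equally crowded. Neither effect has been shown here, but either would track the construct and repeat across all three experiments, potentially giving a convincing but reversed ranking.

Seeding fewer cells would reduce this risk, although a slow line might then yield few counts, and passage would still depend on deformability and attachment. Since the lines will serve as references for individual movement, measuring that movement directly is the better use of the effort.

The plan as written cannot support the assignment. I recommend replacing the transwells with time-lapse tracking of sparsely plated cells, on the substrate and in the medium of your routine assays, keeping the three independent experiments and blinded analysis. Score only cells that are neither touching others nor dividing, and assign the references only if their speeds differ consistently.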